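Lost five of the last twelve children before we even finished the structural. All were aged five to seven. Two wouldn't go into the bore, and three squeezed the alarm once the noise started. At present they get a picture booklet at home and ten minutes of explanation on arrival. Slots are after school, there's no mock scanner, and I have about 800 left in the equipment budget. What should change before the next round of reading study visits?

Replace the explanation with 20 to 30 minutes of playful rehearsal, since the bore and noise are what's losing them.

- Spend about 250 on a play tunnel, mat, pretend head coil, headphones and speaker. Scan a teddy, then play statues inside as recordings of your sequences get louder.
- Send those recordings home a week ahead.
- Move to weekend mornings, when children are fresher.
- Keep a parent within touching distance, start a cartoon before the table moves, and announce each noise. Run the quietest sequence first.
- Put the remainder towards child-sized hearing protection, padding and prizes.

Check in between scans so the alarm isn't their only way to talk. If a child remains reluctant, stop and offer a play-only visit before trying another day.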